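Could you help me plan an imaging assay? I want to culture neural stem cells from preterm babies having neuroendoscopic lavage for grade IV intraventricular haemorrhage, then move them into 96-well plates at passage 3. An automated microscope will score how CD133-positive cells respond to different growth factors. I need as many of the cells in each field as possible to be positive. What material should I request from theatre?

Most people would request the lavage bags, since they hold the most fluid. That would leave about one cell in four CD133-positive at passage 3. Starting from the bloody cerebrospinal fluid withdrawn ahead of irrigation gives about two in three, and that advantage lies in the culture, whichever instrument reads it. Topping it up with lavage is likely to erode the gain. Agree with the surgeon in advance that this earliest fluid goes into a dedicated, labelled 50 mL syringe, and seed your imaging plates from cells grown exclusively from it.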